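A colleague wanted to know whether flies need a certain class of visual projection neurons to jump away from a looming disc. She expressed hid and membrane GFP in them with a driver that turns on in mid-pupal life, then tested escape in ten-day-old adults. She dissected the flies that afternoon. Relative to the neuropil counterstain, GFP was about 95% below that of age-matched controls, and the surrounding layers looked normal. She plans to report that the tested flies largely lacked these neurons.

Her reading is sound. Adult brains give a misleading picture of ablation when the cells had to be gone during an earlier developmental event. Killing with Hid and clearing the remains can take days, so about half the membrane may still be there two days after a pupal driver starts. Her question, however, concerns adult behavior, and she measured loss on the day of the test. How quickly the neurons disappeared does not change their absence on that day. She should keep her driver and report the adult loss alongside the escape scores.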